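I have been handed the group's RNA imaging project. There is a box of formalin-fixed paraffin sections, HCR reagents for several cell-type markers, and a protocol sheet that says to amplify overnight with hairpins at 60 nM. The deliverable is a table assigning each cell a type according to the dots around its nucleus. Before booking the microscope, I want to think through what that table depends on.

My script will treat every dot as RNA, yet a night at 60 nM can also produce nonspecific signal, probably from surplus hairpins sticking or polymerizing unprompted. I would end up with too many positive cells. My first instinct is to shorten the incubation, but paraffin sections are autofluorescent and I need the brightness.

Concentration is the other thing I can change. I will keep 12 to 16 hours, dark and at room temperature, and try 6 nM per hairpin. That means 1 µL of each 3 µM stock, separately heated and cooled, in a final 500 µL of amplification buffer.

Only one laboratory's experience favors that value, so I need my own check. Neighboring sections will get 6, 20 and 60 nM, with and without probes, and another will get no hairpins to reveal the tissue's own glow. I will adopt the lowest level that keeps known positive cells detectable. My table will report cell classes, since I cannot assume that one dot equals one molecule.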